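Why should a cloudy juice lose antioxidants when you filter it? You only meant to remove the haze before running a color test. But reactive compounds probably cling to the particles, so the reading falls, and by different amounts in different samples. You have measured the clear portion and called it the juice.

Now take an extract of infected leaves, in which you want the membrane sacs that carry a pathogen's proteins. Discard what settles at moderate centrifuge speed and you can lose most of your signal, probably because it travels in larger compartments. Both procedures sort the sample by something connected with the answer.

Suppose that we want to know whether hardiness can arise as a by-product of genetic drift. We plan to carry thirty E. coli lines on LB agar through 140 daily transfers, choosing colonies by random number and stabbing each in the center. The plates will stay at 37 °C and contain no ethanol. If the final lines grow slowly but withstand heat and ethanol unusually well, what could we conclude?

Ask what stays behind on the plate. The outer cells are our juice particles, our discarded sediment, and we have no grounds for thinking them identical to the cells we took. Life at the expanding edge probably rewards speed, while life in the hungry center probably rewards endurance.

Juice cannot tell us how bacteria evolve, of course. It is a particular fact about E. coli on LB that center-picked lines become slower than edge-picked ones and survive heat and ethanol better. So we could not credit drift. Our own stabbing could have bred that very combination.

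Where you touch a colony is a selection, however randomly you chose the colony. To ask our question, collect all of it at every transfer, at the same age, right out to the rim. Put it in 1 mL of phosphate-buffered saline, vortex away every clump, and plate promptly from that mixture, so that each living cell has an equal chance of continuing the line.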